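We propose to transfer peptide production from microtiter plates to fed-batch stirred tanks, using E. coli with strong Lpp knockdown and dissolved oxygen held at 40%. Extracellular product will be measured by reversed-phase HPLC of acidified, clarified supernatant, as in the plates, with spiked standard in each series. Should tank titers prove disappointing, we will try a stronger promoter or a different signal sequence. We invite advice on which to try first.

Review. Oxygen starvation is the customary suspect in a poor scale-up, but your dissolved oxygen control addresses it.

My concern is that an extraction is being carried over to samples in which the target may be less exposed. A tighter barrier lowers the signal even when the amount behind it is unchanged. In tadpole tails, RNA staining of the notochord fades as the amputation wound closes and shuts reagents out, which imitates a fall in expression.

Your plates may correspond to the open wound and your tanks to the healed one. Strongly depleted tank cultures shed outer membrane vesicles that probably protect the peptide from acid extraction, and HPLC can then detect almost none. You could spend months rebuilding a strain that already works.

I would try neither genetic change first. The spike tests only free peptide, so the assay itself remains unproved for tanks. Reserve supernatant at every time point, without acid, filtration or ultracentrifugation. Heat it in SDS sample buffer and quantify it on Tricine gels against purified peptide. If a clear band accompanies a tiny peak, report the gel estimate, confirming identity by immunoblot if in doubt. Accept low HPLC titers as grounds for redesign only when the gel agrees across the run.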